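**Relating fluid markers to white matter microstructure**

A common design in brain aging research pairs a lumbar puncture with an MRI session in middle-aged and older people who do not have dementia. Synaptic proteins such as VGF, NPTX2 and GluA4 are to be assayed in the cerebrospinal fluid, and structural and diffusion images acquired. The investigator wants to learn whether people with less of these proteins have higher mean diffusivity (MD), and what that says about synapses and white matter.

Lower concentrations do accompany higher MD, but the associations weaken, and most lose significance, when ventricular volume is added. GluA4's medial temporal and cerebellar peduncle associations persist. Keeping only voxels with fractional anisotropy above 0.25 does not expose this dependence, nor does adjusting for white matter volume, Alzheimer's biomarkers or vascular risk.

The analysis therefore needs two models. Regress total ventricular volume on intracranial volume, and call the standardized residual V. For each protein and region, regress MD on protein and the usual covariates, then repeat with V in the same participants. Report both coefficients with confidence intervals. Where the first is clear, give the attenuation, 1 − (coefficient with V / coefficient without V).

An adjusted interval excluding zero indicates an association that remains after accounting for ventricular size. A shrunken coefficient whose interval includes zero cannot be separated from ventricular enlargement. A nearly unchanged coefficient whose interval includes zero is imprecise.

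Large ventricles may dilute proteins and contaminate voxels, or neurodegeneration may drive all three measures. Because the comparison cannot distinguish these possibilities, always present both estimates.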